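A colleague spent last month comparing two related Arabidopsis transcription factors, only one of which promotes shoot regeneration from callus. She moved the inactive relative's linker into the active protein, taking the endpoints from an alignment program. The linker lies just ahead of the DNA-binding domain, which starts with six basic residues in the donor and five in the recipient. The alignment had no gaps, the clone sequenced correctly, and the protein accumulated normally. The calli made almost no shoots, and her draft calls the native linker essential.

The word "essential" is premature. Six basic residues cannot pair with five in a gapless alignment unless one sits opposite something else. If the program matched their downstream ends, her insert includes the donor's first basic residue, and she has altered a DNA-binding element too. Correct sequencing only confirms that she built what she drew.

She should redo that junction by hand. After marking both basic runs in full, she should pin their starts and ends together and open a gap inside the recipient's. The new insert runs from just beyond the upstream domain's last structurally shared position to just before the donor's run. The recipient's five basic residues then follow with no addition. Losing a residue overall is acceptable.

Next she should regenerate shoots with the old chimera, the corrected one and wild type at similar expression. If shoots return even partly, the original overstated the linker's importance. If both chimeras fail, her claim is stronger. Support for this concern comes from just one animal paralog pair, so either outcome is possible.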